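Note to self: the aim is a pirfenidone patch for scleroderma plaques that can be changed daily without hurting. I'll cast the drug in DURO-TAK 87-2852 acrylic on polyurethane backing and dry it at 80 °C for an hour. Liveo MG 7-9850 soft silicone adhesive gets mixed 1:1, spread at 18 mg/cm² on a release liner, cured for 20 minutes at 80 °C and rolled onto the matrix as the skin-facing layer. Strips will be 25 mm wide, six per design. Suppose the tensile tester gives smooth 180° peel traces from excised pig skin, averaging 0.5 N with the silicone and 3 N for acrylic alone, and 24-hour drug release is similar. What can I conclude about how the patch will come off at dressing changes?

Your strip has polyurethane on top, then drug-loaded acrylic, then silicone against the skin. The tester pulls on the backing and records the force needed to open whichever boundary gives way most easily. With acrylic alone, that is probably the boundary with skin. Adding silicone creates another place to separate, so we need to know where the 0.5 N was spent.

Ordinary scatter is unlikely to explain a sixfold difference with six strips per design. Backing stretch and strip width are poor explanations too, since both designs share the same film and dimensions. Excised pig skin differs from a scleroderma plaque, but it is a reasonable surface for ranking adhesives.

Could the silicone have failed to cure? Its platinum catalyst can be poisoned, but you cure it separately, before it meets the drug or acrylic. With a suitable liner, that worry is small.

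However, that same order of assembly leaves the layers with little to hold them together. The silicone is already crosslinked when you roll it on, so it grips the acrylic only through the mild tack that makes it gentle on skin. There is no primer or porous fabric to anchor it. It may well hold the skin better than it holds the matrix.

If so, the backing and acrylic would lift away and leave a clear film, nearly 0.2 mm thick, on the skin. That separation could give a beautifully smooth trace at 0.5 N. Similar drug release would not rule it out, because diffusion needs only contact between the layers. The patient would then need the remaining gel rubbed off a tender plaque every day.

For now, conclude only that something in the silicone design separates at low force, and make no claim of gentle removal yet. Make one check, by examining both peeled surfaces of all six strips under slanting light to find where the silicone ended up. If it remains wholly on the patch, you can expect easier dressing changes, although pain itself is unmeasured. I am sure the traces cannot settle this, and I think separation between the layers is a substantial risk.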